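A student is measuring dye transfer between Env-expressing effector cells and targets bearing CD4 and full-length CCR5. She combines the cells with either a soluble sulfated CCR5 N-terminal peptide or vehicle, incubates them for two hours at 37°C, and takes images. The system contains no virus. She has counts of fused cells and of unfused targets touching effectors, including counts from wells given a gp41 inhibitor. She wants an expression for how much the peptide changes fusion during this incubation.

Start with what produces a fused cell. Env binds CD4, engages both the N-terminus and the body of CCR5, and then merges the membranes.

When the N-terminus has been deleted and a soluble peptide must replace it, engagement appears to take hours and to depend on bound peptide. Direct coculture can then underestimate rescue, which calls for a fusion-arrested hold near 27°C with peptide throughout. These targets, however, carry full-length CCR5. Each receptor supplies its own N-terminus, so there is no slow, peptide-dependent assembly to wait for. Her ordinary 37°C coculture answers her question.

Every target that contacts an effector has an opportunity to fuse. If N cells have fused and U targets remain unfused but in contact, the fused fraction is F = N / (N + U). Vehicle wells give the baseline, so the percent change is 100 × [F(peptide) − F(vehicle)] / F(vehicle). A negative value means inhibition.

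She should confirm that the inhibitor wells show essentially no dye transfer, then report the change with its variation across independent repeats.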